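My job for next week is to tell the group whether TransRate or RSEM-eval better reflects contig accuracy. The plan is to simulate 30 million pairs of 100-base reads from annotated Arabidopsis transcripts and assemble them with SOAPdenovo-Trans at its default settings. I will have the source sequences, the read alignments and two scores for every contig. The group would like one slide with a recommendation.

I need a measure of truth first. I'll BLAST contigs and source transcripts against each other and keep reciprocal best hits. Correct bases over contig length gives precision, correct bases over transcript length gives recall, and their harmonic mean is my F-score. I'll settle how to treat unmatched contigs before looking at any correlations.

The tempting slide has two bars, one Spearman correlation per tool. That could mislead everyone. With this assembler and simulated short reads, the bottom scorers include accurate contigs, and the group as a whole can cut one tool's correlation by about half while leaving the other's nearly intact. RSEM-eval falls behind TransRate with those contigs in and comes ahead with them out. So I need four bars.

To define the group, I'll plot score against F for each tool. My starting rule is the minimum for TransRate and zero or below for RSEM-eval, which I'll adjust if the plots put the bands elsewhere. I'll count the contigs flagged by each tool and by either.

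The first two bars will use everything. The other two will use only contigs that neither tool flagged, so the tools face identical rows. For each pair, I'll resample contigs with replacement 2,000 times, recompute both correlations on each draw, and take the central 95% of their differences.

Someone may ask me to show only the filtered pair. I won't, because the scores being judged also chose those rows.

Someone may also ask why good contigs score so low. They might lose reads to longer contigs, or they might be weakly expressed. That is unsettled, and I won't call them duplicates without inspecting their sequences and reads.

The slide will carry the four bars, both intervals, the rule and the counts. If the order and gap hold, I'll recommend the all-contig winner. Otherwise, my headline will say that the comparison depends on the bottom-scored contigs.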